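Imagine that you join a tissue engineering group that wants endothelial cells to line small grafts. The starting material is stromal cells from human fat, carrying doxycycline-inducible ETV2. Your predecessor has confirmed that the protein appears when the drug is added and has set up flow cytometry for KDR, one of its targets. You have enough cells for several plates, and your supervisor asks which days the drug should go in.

Begin with what the factor does in an embryo. ETV2 rises at specification and then falls, so you cannot assume that more exposure means more conversion. In zebrafish fast muscle, a single heat shock induction switches on kdrl:GFP strongly, yet four at twelve-hour intervals leave practically no ectopic signal.

Should you therefore give one pulse and stop? That could fail too, because cultured human cells can convert while ETV2 stays on for days. Nobody knows why the systems differ, and how a pulse of hours compares in human cells is unsettled.

So let your plates decide. Start everything together, with uninduced wells and wells given one, two or four pulses. Most importantly, add two arms with about ten continuous days, then withdraw the drug from one and maintain it in the other. Keep TGF-β inhibition and VEGF equal throughout, and include drug-treated cells lacking the construct. Harvest on the same day, scoring viability, KDR and a later marker such as von Willebrand factor. In fat-derived cells, expect withdrawal to improve maturation.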